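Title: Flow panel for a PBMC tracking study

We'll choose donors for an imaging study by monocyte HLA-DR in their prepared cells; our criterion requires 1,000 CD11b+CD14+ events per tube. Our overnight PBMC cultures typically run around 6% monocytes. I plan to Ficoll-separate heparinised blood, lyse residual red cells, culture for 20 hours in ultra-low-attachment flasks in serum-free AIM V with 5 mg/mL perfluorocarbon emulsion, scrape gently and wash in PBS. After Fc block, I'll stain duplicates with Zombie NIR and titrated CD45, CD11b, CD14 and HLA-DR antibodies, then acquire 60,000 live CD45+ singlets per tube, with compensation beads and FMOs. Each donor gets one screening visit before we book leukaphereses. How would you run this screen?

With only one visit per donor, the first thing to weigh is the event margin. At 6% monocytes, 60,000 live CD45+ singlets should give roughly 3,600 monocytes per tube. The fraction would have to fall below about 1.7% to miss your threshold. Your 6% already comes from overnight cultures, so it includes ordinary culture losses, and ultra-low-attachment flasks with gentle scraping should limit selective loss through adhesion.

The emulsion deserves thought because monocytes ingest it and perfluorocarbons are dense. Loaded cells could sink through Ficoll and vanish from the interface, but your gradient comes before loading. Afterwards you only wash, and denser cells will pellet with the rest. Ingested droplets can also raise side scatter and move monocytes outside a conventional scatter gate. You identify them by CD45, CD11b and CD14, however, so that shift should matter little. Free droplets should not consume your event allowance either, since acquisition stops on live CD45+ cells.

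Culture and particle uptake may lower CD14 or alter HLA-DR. A shift in HLA-DR belongs in your measurement of prepared cells, but losing CD14 removes cells from the count. So does the 6% apply after labelling? It is not stated to come from cultures containing emulsion, and monocytes are the cells that ingest most of it. Heavy uptake could both dim CD14 and increase sticking beyond what gentle scraping recovers. Nothing limits those combined losses to threefold. A tenfold drop, for example, would leave about 360 events among healthy lymphocytes, with no second visit to recover.

Before screening, I would compare monocyte frequency and absolute yield in paired labelled and unlabelled cultures from several volunteers, and set cell input from the poorest result. I would also stop acquisition on at least 1,000 CD11b+CD14+ events, budgeting for roughly 350,000 live singlets per tube until the pilot shows that fewer will do.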